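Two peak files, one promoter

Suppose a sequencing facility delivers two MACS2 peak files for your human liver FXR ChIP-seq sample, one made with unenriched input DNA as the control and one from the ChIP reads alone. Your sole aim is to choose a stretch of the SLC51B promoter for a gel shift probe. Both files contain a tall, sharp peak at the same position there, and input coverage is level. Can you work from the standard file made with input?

A hurried verdict that the files must be reconciled first would delay a probe whose position is already clear.

The choice of file matters when a conclusion rests on peaks that come and go with the control. In one human liver FXR dataset, MACS2 returns around eight times as many peaks with input as without, at a false discovery cutoff of 0.05. Anyone cataloguing sites should therefore compare both calls and test the additions for the FXR binding motif.

Your site is strong and appears in both files, so supplying the input did not create it. Whether any extra peaks elsewhere are noise or weak binding has no bearing on this promoter.

Open the standard narrowPeak file and find the SLC51B entry. Add the summit offset in column 10 to the start coordinate in column 2, and retrieve the surrounding sequence from the same genome build. Design the probe around the FXR response element nearest that summit, as you normally would, and place the order.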